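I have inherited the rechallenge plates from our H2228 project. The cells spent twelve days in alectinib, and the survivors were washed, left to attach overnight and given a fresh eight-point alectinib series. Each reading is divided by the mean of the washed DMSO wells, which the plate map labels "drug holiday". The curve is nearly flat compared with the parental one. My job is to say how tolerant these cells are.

Everything rests on that denominator, and I have no evidence that ALK was active in it. If inhibition outlasted the wash, the DMSO wells were held back too. As a matter of arithmetic, a control lowered by a quarter turns a true 60% into 60/0.75, or 80%. The real size of this bias is unknown, so I cannot simply correct for it.

I will wash a new batch identically and blot phospho-ALK and total ALK on days 0, 1, 3, 7 and 15, plus dosing and readout. Untreated parental cells and persisters still on drug will set the scale. From the phospho/total ratios, I get fractional recovery as (washed − on-drug)/(parental − on-drug).

Resting everything for a fortnight is tempting, but tolerance could disappear meanwhile. I will instead rechallenge as soon as ALK recovers, next to parental, continuously treated and freshly washed cells. A parental pilot will set the assay length. Time-zero counts will show whether the controls grew, and caspase activity normalised to viability will give a second view of tolerance.

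Meanwhile, I am relabelling those wells "one day after washout, ALK activity unmeasured".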